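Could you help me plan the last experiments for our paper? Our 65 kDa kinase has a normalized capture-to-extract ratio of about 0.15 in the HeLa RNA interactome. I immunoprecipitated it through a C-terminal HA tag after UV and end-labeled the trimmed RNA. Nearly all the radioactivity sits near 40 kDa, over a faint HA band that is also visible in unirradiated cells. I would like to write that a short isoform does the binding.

You were right to follow that band, since a weak hit can bind through a minor form far from its expected size. However, your unirradiated cells were also lysed, so a protease could have produced the band in both samples.

Make that your first experiment. Split a lysate, incubate it with and without protease inhibitors, and blot samples over time. Growth that inhibitors suppress indicates cleavage in the tube. Also try an N-terminal tag, remembering that either a fragment or an isoform could lack that end.

Then repeat the labeling with 1 M NaCl washes, keeping inputs and including no-UV, untagged and known-binder controls. Overlay radioactivity and HA signal from one whole membrane. For each matched band, subtract background from the counts and divide by that band's unsaturated HA signal. Judge abundance from the input.

Claim a binding subpopulation only if cleavage after lysis is excluded, and save the word "isoform" until you have identified it. Either way, avoid saying that the full-length kinase cannot bind. Its crosslinked RNA may just be less accessible for labeling.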